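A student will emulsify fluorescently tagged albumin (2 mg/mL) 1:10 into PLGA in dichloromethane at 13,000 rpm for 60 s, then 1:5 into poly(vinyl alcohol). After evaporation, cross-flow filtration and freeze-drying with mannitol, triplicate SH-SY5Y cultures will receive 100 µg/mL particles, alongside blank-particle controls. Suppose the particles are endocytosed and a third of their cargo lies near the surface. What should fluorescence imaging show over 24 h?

The signal comes from dye attached to albumin, so the first question is whether processing spoils it. Dichloromethane interfaces and high shear can unfold or aggregate some of the protein. That would matter for a cargo required to bind a target, but albumin is only a tracer here, and a covalently attached dye generally remains fluorescent. Even considerable unfolding would leave the imaging pattern much the same.

The next question is where the near-surface third goes. Some will be lost during cross-flow filtration, and much of what remains should escape within hours of rehydration. Assuming roughly 20 to 50 mg/mL PLGA, loading is at most about 0.4 to 1%, so the burst would supply no more than roughly 0.1 to 0.3 µg/mL albumin to the medium. Fluid-phase uptake of this dilute material should be minor beside uptake of loaded particles, and washing removes the background. The deeper cargo should mostly remain enclosed, because PLGA erosion generally takes weeks.

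The dye also matters somewhat. Fluorescein dims in acidic compartments, so it could understate late accumulation, whereas a pH-insensitive dye would not. This would mainly alter brightness, leaving the location of the signal unchanged.

Imaging should therefore show some surface-associated spots and a few intracellular puncta in the first hour or two, followed by more numerous, brighter puncta over roughly 4 to 24 h. These should increasingly gather near the nucleus and overlap with endosomal or lysosomal markers, while the nucleus stays dark and blank-particle cultures show only autofluorescence. The burst may add a faint haze, but strong, uniform cytosolic fluorescence is not expected, since albumin released within endosomes does not readily cross their membranes. The images would demonstrate uptake of the labelled cargo, without establishing cytosolic delivery or preserved protein function.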